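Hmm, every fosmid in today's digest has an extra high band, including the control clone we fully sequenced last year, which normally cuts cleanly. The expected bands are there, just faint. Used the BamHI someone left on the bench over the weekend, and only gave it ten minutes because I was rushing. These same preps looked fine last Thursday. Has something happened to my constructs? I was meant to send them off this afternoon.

Your constructs are almost certainly fine, and this looks like a partial digest. The sequenced control has the same extra band, the expected bands are faint, and the preps were good on Thursday, all of which points to today's reaction. Ten minutes is short for a standard enzyme, and a weekend on the bench may have weakened it. The high band is probably uncut or partly cut fosmid.

Repeat with BamHI that has stayed in the freezer and a fresh aliquot of the matching buffer. Use about 500 ng of DNA and 10 units in 20 microlitres for an hour at 37 °C, keeping the enzyme to no more than a tenth of the volume. Pour the gel while it incubates, and run some uncut control alongside. If the preps are scarce, just add fresh enzyme to any leftover digest that hasn't had loading dye added.

The high band should disappear and the expected bands strengthen, in which case send them this afternoon. If it lingers, try Thursday's exact reagents or another enzyme on the control, and check the block temperature. If you run out of time, I'd still send them on the strength of Thursday's gel. Bin the bench tube so it doesn't catch anyone else.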